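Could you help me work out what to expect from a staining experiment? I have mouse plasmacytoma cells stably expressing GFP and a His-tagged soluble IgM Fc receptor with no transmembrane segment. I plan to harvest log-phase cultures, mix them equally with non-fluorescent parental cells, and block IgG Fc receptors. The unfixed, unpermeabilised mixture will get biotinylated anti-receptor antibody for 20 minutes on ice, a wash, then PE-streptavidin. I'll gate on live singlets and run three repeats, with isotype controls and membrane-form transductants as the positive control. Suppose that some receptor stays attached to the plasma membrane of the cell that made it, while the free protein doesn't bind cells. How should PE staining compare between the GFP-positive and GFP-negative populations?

The GFP-positive cells should show higher PE staining, probably a modest shift below that of your membrane-form control, while the GFP-negative cells should stay near isotype background.

Only the producers carry retained receptor, and released protein cannot label their neighbours. Live, unpermeabilised cells on ice exclude the antibody, so receptor inside the secretory pathway won't contribute.

Could receptor-bearing apoptotic bodies mimic this? Log-phase cultures should contain few, and washing and live-singlet gating reduce them further. Any remaining would give scattered bright events, including on parental cells after mixing, and would be too sparse to shift the whole GFP-positive population. You can read that selective shift as surface-attached receptor.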